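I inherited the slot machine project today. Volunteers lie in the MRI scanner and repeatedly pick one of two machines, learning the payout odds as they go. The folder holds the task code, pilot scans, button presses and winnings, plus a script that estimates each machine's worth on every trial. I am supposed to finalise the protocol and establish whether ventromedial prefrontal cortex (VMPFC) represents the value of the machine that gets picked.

First I must add a confidence rating to every trial, so that it can compete with chosen value in the same regression. Picking a rich machine usually comes with feeling sure, and VMPFC activity follows that feeling too. Our pilot never measured it, so even a beautiful value map would be ambiguous. Button timing is no replacement for asking.

I will insert the question just before the payout appears: "How likely is it that you picked the better machine?" The scale will run from 50% to 100%.

Then I will z-score ratings and chosen values within each person and run, putting their slopes on one scale. Both go on a single cue regressor, with serial orthogonalisation switched off so that entry order cannot decide the winner. Using an independent VMPFC mask, I will test each slope against zero and compare them by paired t-test.

For a fair contest, my learning model must reproduce the learning curves. If value survives, I can report coding beyond confidence. If it fails, I still cannot declare it absent, especially if the predictors overlap heavily.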